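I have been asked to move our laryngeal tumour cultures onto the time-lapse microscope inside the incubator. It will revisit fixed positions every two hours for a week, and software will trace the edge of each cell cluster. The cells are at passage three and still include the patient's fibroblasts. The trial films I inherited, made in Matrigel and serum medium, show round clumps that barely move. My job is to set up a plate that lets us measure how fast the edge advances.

My first thought is to give the cells collagen I to crawl along. But collagen would activate the fibroblasts, and their pulling could collapse the gel around day five. The software would then record matrix movement as cell movement. Frequent imaging cannot rescue that, and I know of no safe low dose. I will keep the gel as pure 4 mg/mL Matrigel and put the invasive stimulus in the medium.

First I need conditioned medium. I will take cancer-associated fibroblasts, preferably myofibroblastic and around passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Their medium gets spun, passed through a 0.22 µm filter, pooled and frozen at −80°C. For feeding, I will combine it 1:1 with complete Endothelial Cell Growth Medium 2. Cutting serum is no shortcut, because the fibroblasts would not last.

Next, each well of a 96-well imaging plate gets 30 µL of Matrigel and two hours to set. I want the cells embedded, so I will add another 10 µL and inject 5,000 cells in 5 µL into its centre while it is liquid. Dispersed cells would give me small, sluggish structures. I will refresh the medium every two to three days, which is a sensible guess.

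From the outlines I will extract edge position, area and complexity, perimeter²/(4π × area). Values climbing above one mean an increasingly irregular shape. Afterwards I will stain for E-cadherin and vimentin to see that both cell types survived, leaving double-positive cells out of the fibroblast count because they may be tumour cells in partial transition.

Support for this recipe is thin, so I will first film untreated wells from each isolate for the whole week. I need to see that the gel stays put and that the traced edge is not fibroblasts creeping along the plate bottom.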